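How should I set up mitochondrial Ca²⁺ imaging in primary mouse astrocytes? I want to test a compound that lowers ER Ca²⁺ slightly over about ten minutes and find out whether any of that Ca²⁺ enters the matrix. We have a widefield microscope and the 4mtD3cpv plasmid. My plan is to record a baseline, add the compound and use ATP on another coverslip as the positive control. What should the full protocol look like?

Add sister coverslips expressing mito-R-GECO1. In a cultured cardiac line, a slow drug-induced leak can raise that probe's signal while 4mtD3cpv remains flat despite responding to ATP. The ranking may differ in astrocytes, but it is a risk worth checking, because ATP only tests detection of a large transient.

1. Establish your own dose and recording length with an ER sensor.
2. Image each matrix probe through baseline and compound addition. One frame every 5 seconds is a reasonable start.
3. Keep the separate ATP control, and finish recordings with ionomycin.
4. Normalize each red trace to its baseline and compare it with vehicle recorded for just as long, since you have no ratio to correct drift.
5. Monitor matrix pH in parallel. Higher affinity is the likely reason for R-GECO1's extra signal, but it also senses pH.

If 4mtD3cpv detects your compound, keep using it. If only R-GECO1 does, exclude pH or show that uniporter blockade removes the rise. If both respond only to ATP, recheck release and titrate the compound before reporting no detectable transfer.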